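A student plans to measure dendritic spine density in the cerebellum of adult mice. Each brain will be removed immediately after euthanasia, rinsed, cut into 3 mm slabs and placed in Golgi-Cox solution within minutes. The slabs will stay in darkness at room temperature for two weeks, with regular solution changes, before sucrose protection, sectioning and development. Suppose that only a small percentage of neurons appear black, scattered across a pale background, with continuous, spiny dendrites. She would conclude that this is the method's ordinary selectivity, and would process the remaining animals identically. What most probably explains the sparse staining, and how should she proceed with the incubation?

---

Golgi-Cox normally impregnates only a few percent of neurons, filling them against a pale background, so my first expectation is that the student is right. For her to be wrong, the sparseness would have to reflect failed impregnation, and I should see whether any plausible failure produces this particular picture.

Poor penetration is the strongest candidate, since the cerebellum is densely packed and tightly folded. But in a 3 mm slab no point lies more than 1.5 mm from a cut face, and two weeks with fresh solution is a conventional exposure. A diffusion problem should also leave a stained rim around an empty core, whereas her cells are scattered. Too short an incubation would tend to give partly filled cells with interrupted branches, yet these dendrites are continuous and carry visible spines.

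Could the tissue have been compromised beforehand? Postmortem deterioration would suggest beaded dendrites and lost spines, and immersion within minutes leaves little time for it. Prior aldehyde fixation can alter impregnation and favor glia, but her tissue goes in fresh. Darkness and solution changes limit stray precipitate, consistent with the clean background.

I also wonder whether a longer incubation would help anyway. It might recruit more cells, but it risks more background, brittle sections and overlapping arbors. Purkinje dendrites are already so crowded with spines that extra deposit could make counting harder. For spine density she needs isolated, well filled segments, which is what she describes.

None of the failure explanations fits as well as the ordinary one. I am quite confident that the sparse staining is the method's normal, still incompletely understood selectivity. She should keep the two week incubation in darkness at room temperature, with the same solution changes, and process the remaining animals identically.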